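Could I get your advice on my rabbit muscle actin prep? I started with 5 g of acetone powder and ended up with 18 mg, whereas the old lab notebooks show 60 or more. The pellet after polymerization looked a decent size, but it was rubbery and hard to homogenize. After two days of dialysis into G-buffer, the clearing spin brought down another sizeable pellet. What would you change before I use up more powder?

Your missing actin is probably in that last pellet, because rubbery lumps depolymerize poorly and spin out. If you kept it cold and it is only a few days old, homogenize it in fresh G-buffer, dialyse and spin again.

For the next prep, I'd change these steps:

1. Soak the F-actin pellet in cold G-buffer for an hour, then Dounce until smooth, avoiding foam.
2. Resuspend to about 2 to 4 mg/mL, or roughly 20 mL for your expected yield.
3. Use fresh 2 mM Tris pH 8.0, 0.2 mM ATP, 0.1 mM CaCl2 and 0.5 mM DTT, since actin denatures without ATP and divalent cation.
4. Dialyse in narrow tubing against at least three 1 L changes over two to three days. If it is still viscous after the first day, shear it through a needle to create more filament ends.

Before using more powder, run that pellet on a gel. Nearly pure actin means incomplete depolymerization, or denaturation if it resists rescue. Strong bands near 200 or 100 kDa suggest myosin or alpha-actinin crosslinking, so keep extraction cold and brief, and include the 0.6 to 0.8 M KCl step before pelleting.

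If the pellet holds little actin, suspect the powder and compare 1 g against another batch, saving every fraction.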